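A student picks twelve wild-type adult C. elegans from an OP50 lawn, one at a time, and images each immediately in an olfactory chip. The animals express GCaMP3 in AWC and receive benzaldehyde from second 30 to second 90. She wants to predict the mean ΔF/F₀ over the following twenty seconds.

1. What should she predict?

She should predict approximately zero. Expecting a merely weakened peak overlooks that feeding can suppress the whole detectable response.

2. How can she obtain the usual rise?

She should starve the animals first on bacteria-free agar, trying 0, 15, 30, 60 and 120 minutes in different worms. She then keeps the shortest dependable interval, including chip time.

3. Will her prediction hold everywhere?

It may not, since reports from other laboratories are mixed. She should check by recording starved worms alongside her fed ones.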